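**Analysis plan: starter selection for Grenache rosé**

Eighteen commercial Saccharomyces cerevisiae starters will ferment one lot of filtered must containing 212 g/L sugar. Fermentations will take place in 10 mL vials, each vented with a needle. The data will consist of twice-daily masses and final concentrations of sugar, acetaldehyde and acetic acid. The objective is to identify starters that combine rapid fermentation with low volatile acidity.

Comparisons will use unshaken 5 mL fills, the most repeatable configuration tested, because agitation widens replicate scatter. Agitation also shifts the endpoints: acetic acid generally falls at 5 mL, whereas at 3 mL both it and acetaldehyde greatly exceed wine values. Agreement with mean CO2 curves from larger shaken vessels will not count as validation, since it persists despite these distortions.

Because findings vary among laboratories, we will first verify the choice with four starters and six replicates per candidate configuration, preferring the smallest average within-strain coefficients of variation (100 × SD / mean).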